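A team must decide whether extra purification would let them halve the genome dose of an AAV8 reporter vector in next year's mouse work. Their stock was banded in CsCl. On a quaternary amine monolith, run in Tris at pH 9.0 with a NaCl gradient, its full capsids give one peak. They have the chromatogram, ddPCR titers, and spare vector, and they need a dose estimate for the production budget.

**1. Does the single peak show that nothing remains to be removed?**

No. Some full capsids expose the negatively charged VP1-unique region (VP1u) and appear less potent, although they are only slightly more deamidated. They band with normal full capsids in CsCl and largely overlap the main peak without magnesium.

**2. How should the team measure them?**

They should rerun with 10 mM MgCl₂ in both running buffers, since 2 mM is unverified for AAV8. After loading vector diluted in magnesium-free buffer, they should apply a gradient to about 250 mM NaCl. The main and late peaks must be collected separately, neutralized promptly, titered, and compared for transduction at several matched genome doses.

**3. Could removal halve the dose?**

That is unlikely. Potency rises by 1/[1 − f(1 − r)], where f is the late peak's share of genomes and r is its relative potency. Even if a sixth of the genomes were late and entirely inactive, the gain would be 1.2-fold. Evidence for lower potency is thin and limited to cell culture, so they should budget for the present dose.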